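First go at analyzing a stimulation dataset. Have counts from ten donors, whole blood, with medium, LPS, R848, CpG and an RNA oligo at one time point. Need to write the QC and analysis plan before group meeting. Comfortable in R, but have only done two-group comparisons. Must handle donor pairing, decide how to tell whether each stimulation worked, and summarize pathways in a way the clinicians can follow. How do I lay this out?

I'd use four sections: QC, model, stimulation checks and pathways. For QC, review library sizes, globin fraction and sex-gene expression for swaps, then run a PCA colored by stimulus, donor and batch. Exclude samples only for predefined technical failures.

Assuming RNA-seq, fit all 50 samples in edgeR or limma-voom after filterByExpr and TMM normalization. Use the design ~ donor + stimulus, with medium as the reference. This handles pairing and gives four familiar two-group comparisons, each tested at 5% FDR. Compare stimuli with direct contrasts, rather than overlapping gene lists.

To judge stimulation, plot each donor's marker fold changes over their own medium, scoring inflammation (IL6, IL1B, TNF) and interferon (IFIT1, MX1, ISG15) separately. Expect inflammation for LPS and both for R848. Don't require interferon for CpG or the RNA oligo, since oligonucleotides can give mainly inflammation in whole blood, at least in citrate at around six hours. This varies between labs, so check both scores in your data, with R848 showing whether the blood could make interferon. Rule out endotoxin before crediting inflammation to either oligo.

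A twofold average rise is a reasonable starting threshold, though CpG is often weak in whole blood. One donor failing everything suggests a sample problem, whereas one stimulus failing both scores everywhere suggests reagent or timing. Flag nonresponders and analyze with and without them. If the oligo needed a transfection reagent, note that medium doesn't control for it.

For pathways, run camera or fgsea with the Hallmark sets. Show clinicians one heatmap of about ten plainly named pathways across the four stimuli, followed by interferon and inflammation scores with a line connecting each donor's samples.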